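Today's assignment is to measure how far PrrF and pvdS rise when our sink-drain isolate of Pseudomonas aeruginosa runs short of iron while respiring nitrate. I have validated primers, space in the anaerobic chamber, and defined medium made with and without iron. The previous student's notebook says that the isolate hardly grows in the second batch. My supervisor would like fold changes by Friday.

A quick comparison of those media could wrongly suggest that this isolate barely responds. On nitrate, omission stalls growth with little PrrF or pvdS induction, so sparse, iron-poor cells do not demonstrate a response. I will instead keep 5 µM Fe(II) and 1 mM calcium throughout and add the Fe(II)-binding protein calprotectin, which should allow growth and strongly induce both. Experience elsewhere is mixed, so I will test 0, 10 and 20 µM for about 8 hours, choosing the lowest dose that induces PrrF while viable counts increase.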